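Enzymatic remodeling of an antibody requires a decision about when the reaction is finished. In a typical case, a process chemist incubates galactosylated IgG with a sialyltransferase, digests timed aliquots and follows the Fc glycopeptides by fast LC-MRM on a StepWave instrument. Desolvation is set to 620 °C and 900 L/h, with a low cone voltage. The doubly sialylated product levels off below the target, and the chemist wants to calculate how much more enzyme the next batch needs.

An enzyme requirement should be calculated only from a verified plateau. Hot, fast desolvation gas can convert product into an apparent reaction intermediate, so additional enzyme may never close the gap. Neither a low cone voltage nor a flat cone response rules this out.

Begin by separating the singly and doubly sialylated forms. Under the doubly sialylated peak, record its area P and the singly sialylated area D. The fragmentation index is F = D/(D + P).

The decisive step is to change desolvation temperature, gas flow and capillary voltage in one factorial experiment with replicated center points. A reasonable starting region is 350–450 °C, 400 L/h and 3 kV. Model both responses and select minimal F with acceptable P. Because this guidance rests on one instrument model and peptide, examine cone and offset as well.

Next, calibrate against released-glycan HILIC fluorescence with k = reference fraction/MRM fraction, express areas A as kA/Σ(kA) and validate on independent material. Remeasure the time course, and adjust the reaction only if a shortfall remains.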